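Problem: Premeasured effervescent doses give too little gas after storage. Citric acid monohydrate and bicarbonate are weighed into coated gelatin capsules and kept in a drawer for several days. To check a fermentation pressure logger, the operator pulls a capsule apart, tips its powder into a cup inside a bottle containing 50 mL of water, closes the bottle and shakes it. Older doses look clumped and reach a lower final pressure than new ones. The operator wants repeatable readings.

Cause: Moisture has probably let some of the powder react in the drawer, so part of its carbon dioxide is already gone.

Remedy: Dry the acid and exclude moisture in the ordinary way. That would call for caution in a sealed capsule that must burst through wet gelatin, where removing the acid's water slows the gas and apparently gives the outlet time to weaken. Here the powder is tipped out into ample water and no gelatin holds pressure. The final reading depends on how much gas forms, whatever its rate.

Discard the clumped doses. Use anhydrous citric acid, or dry the monohydrate to constant mass, allowing about 0.91 g for each gram previously used. Mix and fill in dry air, then seal in foil. If you add desiccant, hold the doses in small capped vials, since it can make gelatin crack.

Check: Compare several stored and new doses at the same temperature, water volume and headspace. If readings remain low, test the bottle and packaging for leaks.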